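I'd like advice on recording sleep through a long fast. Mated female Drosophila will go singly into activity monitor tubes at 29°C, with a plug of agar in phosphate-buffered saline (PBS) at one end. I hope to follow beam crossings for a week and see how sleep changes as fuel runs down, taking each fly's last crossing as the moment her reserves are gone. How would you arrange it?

Change the plug first, because PBS could cost you the final days of recording. In vials at 29°C, it brings earlier death to females of at least one genotype than mineral agar does. On mineral agar they can last about ten days.

Make 2% agar containing only the ions, trace metals and acetic acid buffer from the published holidic diet. The buffer contributes 10 kcal per litre of medium.

Your stock and single housing may behave differently, so load one monitor with each medium, using siblings and 2% agar throughout. Seal the plug ends against drying, hold humidity at 65% and confirm deaths by eye twice daily. Score sleep as five or more minutes without a crossing, discarding the terminal stillness.

The last crossing approximates death but says nothing certain about fuel, whichever plug you use. Measure triglyceride and glycogen in fed siblings and in failing flies from spare tubes.

If the mineral plugs keep your flies alive longer, use them for every fasting group. If they don't, record on PBS.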